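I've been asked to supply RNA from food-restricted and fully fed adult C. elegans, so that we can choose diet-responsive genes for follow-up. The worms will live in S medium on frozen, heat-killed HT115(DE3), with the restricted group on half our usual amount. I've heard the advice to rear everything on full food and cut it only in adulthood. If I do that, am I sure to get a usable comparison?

It is sure to keep the food cut from making dauers of my animals, because adults cannot enter dauer. It doesn't guarantee a beneficial diet. Whether half rations prolong adult life or starve the worms is unsettled, so I'll describe the hits as responses to less food.

The advice is still worth following. In this kind of culture, halving a heat-killed ration that supports normal growth can arrest larvae as dauers, while live food tolerates roughly 30- to 40-fold dilution. Those margins come from experience at the bench, with no documented dilution series behind them. But if I restricted from hatching, my gene list could turn out to compare dauers with adults.

I need a full ration on which larvae are known to mature, and our usual one qualifies. I'll rear synchronized eggs on it at 20°C and look for adults at about 72 hours. Once I see that they have matured, I'll wash them, divide them between full and half rations, and harvest both groups at the same age, separating adults from offspring before extracting RNA.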